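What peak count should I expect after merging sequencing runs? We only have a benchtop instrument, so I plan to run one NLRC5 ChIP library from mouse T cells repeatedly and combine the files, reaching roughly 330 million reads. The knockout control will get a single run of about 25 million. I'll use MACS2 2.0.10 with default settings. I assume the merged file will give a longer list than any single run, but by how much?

Best answer: Expect a shorter list, with about half the peaks that a 30-million-read portion gives. Merged runs are still one very deep library, and this setup loses real sites at that depth. Randomly sample 30 million reads from the merged file five times. Call all six files with identical defaults and the same control, and compare peak positions. Test recurring peaks that the merged call misses in a biological replicate or by ChIP-qPCR against the knockout. Adopt the subset peaks if those sites validate, and otherwise stay with the merged call.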